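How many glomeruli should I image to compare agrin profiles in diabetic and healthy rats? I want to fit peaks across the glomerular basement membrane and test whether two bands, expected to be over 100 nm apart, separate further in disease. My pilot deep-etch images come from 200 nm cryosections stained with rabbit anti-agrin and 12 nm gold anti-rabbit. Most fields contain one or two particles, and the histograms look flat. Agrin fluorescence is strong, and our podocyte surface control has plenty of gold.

Histograms like yours record where gold managed to bind, which depends on access as well as on where agrin lies. Gold conjugates are bulky and probably penetrate cross-linked matrix poorly, even in thin sections. Fluorescent secondaries are smaller and surface proteins are exposed, so neither of your checks shows that gold can label the membrane's interior.

Improve the labeling before choosing a sample size. Insert an unconjugated antibody as a bridge, which may reach buried primaries and present more sites that gold can bind. Work at room temperature except where noted.

1. Refix fresh mounted sections for 20 minutes in 4% paraformaldehyde, wash, and quench in 50 mM glycine/PBS.
2. Block overnight at 4°C in 2% IgG-free BSA/PBS. Anti-goat gold binds the IgG in goat serum and can recognize bovine IgG.
3. Incubate with rabbit anti-agrin in blocker overnight at 4°C, then give three 20-minute PBS washes.
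4. Add unconjugated goat anti-rabbit IgG, initially for two to three hours at the concentration of your fluorescent secondary, and repeat the washes.
5. Add 12 nm gold anti-goat IgG, about 1:15 in blocker, for two hours.
6. Give three 10-minute PBS washes and fix in 2% glutaraldehyde.

Titrate the bridge by counting particles per length of membrane against controls lacking the primary or the bridge. Run your old protocol alongside, since support for the improvement is only qualitative. If possible, confirm the pattern by super-resolution fluorescence on matching sections.

The extra antibody adds up to roughly 10–15 nm between epitope and particle. That is acceptable for bands over 100 nm apart, but do not rely on it to separate positions differing by 10–20 nm. Once the profiles are well populated, use the variation among glomeruli and among rats to set your sample size.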